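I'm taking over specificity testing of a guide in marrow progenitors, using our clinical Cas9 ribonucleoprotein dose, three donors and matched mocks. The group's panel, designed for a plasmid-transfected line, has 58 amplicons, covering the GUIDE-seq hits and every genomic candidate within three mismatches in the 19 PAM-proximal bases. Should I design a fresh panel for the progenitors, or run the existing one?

Sequencing errors could mimic rare indels, but the mocks will give me each site's background.

Reusing a list from another system makes me hesitate, since whatever went unseen there could stay untested here. Cell-line GUIDE-seq can omit sites that primary cells do edit, possibly in part because chromatin, repair or delivery differ.

For that to hurt me, though, the line's results must have decided which sites were left out. They haven't: the homology candidates are all included, whatever their behaviour in the line. This is already the combined panel I would design.

I'll run the existing 58 in the progenitors and report the nomination methods and detection limit, with my conclusion applying to the sites tested.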